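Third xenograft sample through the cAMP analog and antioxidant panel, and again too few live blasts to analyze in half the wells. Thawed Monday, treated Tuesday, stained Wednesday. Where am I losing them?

Most likely they are dying in culture after the thaw, since xenograft blasts often survive poorly for 48 hours without support. On a spare vial, count live cells at thaw, on Tuesday, and before and after staining on Wednesday. The timing of the drop separates these causes:

1. A fall by Tuesday, or in untreated wells, means thaw injury or poor support. Dilute dropwise into warm medium with 100 µg/mL DNase I, then culture at 1 to 2 million live cells per mL with 20% serum. Rest for two hours and treat the same day.
2. A fall during staining means you are losing pellets. Use V-bottom plates, spin at 400 g for five minutes and minimize washes.
3. Losses confined to particular treatments mean toxicity. Titrate those compounds down, match the solvent and neutralize acidic stocks such as NAC. If only combination wells fail, check the pairing: NAC with 8-CPT-cAMP or its EPAC-selective relative can kill B-cell precursor blasts that tolerate either alone. In that case, try 100 µM ascorbate instead of NAC.
4. Losses around the plate edge suggest evaporation, so fill the outer wells with PBS.

Map the failed wells from your three runs first, as that may reveal the last two causes for free. Next time, seed about 200,000 live blasts per well, correcting for the human fraction. If untreated cells still crash, plate them on mesenchymal stroma and gate on human markers, bearing in mind that stroma can itself alter redox responses.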